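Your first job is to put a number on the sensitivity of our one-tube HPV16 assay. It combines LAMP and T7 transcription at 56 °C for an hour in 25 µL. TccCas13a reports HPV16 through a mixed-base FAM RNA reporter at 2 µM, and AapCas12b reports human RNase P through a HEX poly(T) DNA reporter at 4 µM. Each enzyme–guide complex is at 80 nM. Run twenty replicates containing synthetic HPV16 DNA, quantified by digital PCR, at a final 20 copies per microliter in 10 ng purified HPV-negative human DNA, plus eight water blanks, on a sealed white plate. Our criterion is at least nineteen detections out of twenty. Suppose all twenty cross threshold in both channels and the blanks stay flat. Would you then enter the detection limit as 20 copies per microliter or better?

Twenty copies per microliter in 25 µL is 500 copies per tube, so sampling will not leave tubes empty, and digital PCR makes a large input error unlikely. Competition from RNase P amplification could cost sensitivity, but your replicates already include it. Twenty out of twenty also meets your criterion, provided each FAM signal really means HPV16.

Water blanks establish that well when the target is the only thing distinguishing a sample from a blank. Here, every test tube also contains human DNA, roughly 3,000 haploid genomes at a typical 3.3 pg each, which drives a second amplification and activates Cas12b. None of that happens in water. The flat blanks argue against reagent contamination and spontaneous reporter decay, but cannot show what FAM does in an HPV-negative sample.

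Could it rise there? HEX bleeding into FAM should be small with calibrated optics, and purified DNA should carry little RNase. The separation of the reporters is harder to take for granted. Poly(T) DNA should resist Cas13, but the preference of Cas12 enzymes for DNA in collateral cleavage is not necessarily absolute. You have up to 80 nM activated Cas12b alongside 2 µM mixed-base RNA for an hour at 56 °C, so even slow cleavage might cross a threshold set against water, though labs have had mixed results on whether this gives false signals in one tube. Off-target priming on human DNA is less worrying, because the product would still have to satisfy the Cas13 guide.

I would not predict that this cross-cleavage occurs, and 500 copies is a very plausible amount for LAMP to detect. However, a working assay and one whose FAM signal merely follows RNase P would both give twenty double positives and eight flat blanks. I am confident this run cannot distinguish them.

So I would not enter the limit yet. I would add twenty wells containing the same 10 ng of human DNA without HPV16, using the same master mix and threshold. If they turn HEX positive while FAM stays below threshold, clearly separated from the spiked wells, I would enter 20 copies per microliter of reaction or better, for synthetic target in purified human DNA.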